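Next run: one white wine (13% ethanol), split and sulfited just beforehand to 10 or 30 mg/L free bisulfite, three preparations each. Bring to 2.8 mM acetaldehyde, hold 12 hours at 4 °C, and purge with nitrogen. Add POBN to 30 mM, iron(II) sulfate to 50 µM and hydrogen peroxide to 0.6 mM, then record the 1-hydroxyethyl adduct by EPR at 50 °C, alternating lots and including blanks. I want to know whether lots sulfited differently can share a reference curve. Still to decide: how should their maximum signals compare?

The quantities set the scale. Expressed as sulfur dioxide, 10 and 30 mg/L are about 0.16 and 0.47 mM. Left free, these would destroy very different shares of the 0.6 mM peroxide. Acetaldehyde at 2.8 mM is at least a sixfold excess and binds tightly, so the cold hold should leave only micromolar free bisulfite in either lot. Sulfiting just beforehand also leaves little time for the lots to age differently.

Acetaldehyde could do more than bind bisulfite, since it reacts with hydroxyl radicals and phenolics. However, ethanol is about 2.2 M, roughly 800 times more abundant, so acetaldehyde intercepts a negligible share of those radicals. Its reversible addition to peroxide is slight at these concentrations, and condensation with phenolics is slow at 4 °C. The unbound amounts, roughly 2.6 and 2.3 mM, are also so similar that any side effect is largely shared.

The nitrogen purge removes some acetaldehyde along with the oxygen. To matter, it would have to strip most of the excess, which takes roughly hundreds of sample volumes of gas or more for so soluble a compound. A brief, identical purge of cold wine should not do that. The counterion added with the sulfite is minor beside the wine's own salts and buffering, and POBN and iron are matched.

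Warming to 50 °C loosens the bisulfite adduct, and peroxide will consume whatever is released. Erasing a large share of the signal would require much of the extra 0.3 mM to escape before the iron chemistry uses the peroxide. The bound form resists peroxide and dissociates slowly at wine pH, so this is more likely to cause a small late loss than a substantially lower peak.

The maximum signals should therefore be about equal, within or close to the scatter between preparations. With this pretreatment, the two lots can reasonably share a reference curve.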